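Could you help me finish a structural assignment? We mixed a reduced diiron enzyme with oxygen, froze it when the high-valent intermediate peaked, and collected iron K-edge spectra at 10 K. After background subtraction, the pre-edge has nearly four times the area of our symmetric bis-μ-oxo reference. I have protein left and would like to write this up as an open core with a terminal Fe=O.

That write-up could mistake a lopsided closed core for an open one. Uneven bridges alone can increase calculated area around fourfold, although that estimate comes from a single model. For now, report that at least one iron is strongly noncentrosymmetric.

Spend your remaining protein on EXAFS and Mössbauer measurements, which no intensity calculation replaces. Model both topologies in your site and compare their distances and isomer shifts with those data. Expect closed cores near 2.8–3.0 Å. Claim an open core if the irons are about 3.2 Å or more apart and also look alike by Mössbauer.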